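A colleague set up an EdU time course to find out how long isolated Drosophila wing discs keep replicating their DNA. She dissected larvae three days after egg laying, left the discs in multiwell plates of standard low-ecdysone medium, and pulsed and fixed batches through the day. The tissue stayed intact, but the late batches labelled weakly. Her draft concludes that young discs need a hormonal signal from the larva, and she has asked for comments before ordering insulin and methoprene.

The conclusion is premature, because dissection also separates discs from the larva's supply of enzymes that clear adenosine, an inhibitor of fly cell proliferation. That applies in plates as much as under a microscope. She should repeat the series with 8.3 ng/ml adenosine deaminase from dissection onward, alongside vehicle-treated siblings, and score late EdU and mitoses. Sustained labelling with the enzyme would implicate her medium. Its benefit has not been quantified, so that control matters. Insulin and oxygen supply come next if nothing improves. Methoprene reportedly does not help such cultures.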